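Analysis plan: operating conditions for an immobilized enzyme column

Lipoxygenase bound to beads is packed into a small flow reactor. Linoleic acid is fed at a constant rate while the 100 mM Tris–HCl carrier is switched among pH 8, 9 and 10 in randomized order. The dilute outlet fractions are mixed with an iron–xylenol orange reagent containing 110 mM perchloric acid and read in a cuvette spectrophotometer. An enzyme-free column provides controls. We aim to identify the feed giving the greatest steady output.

Calibration will change whenever the feed changes. Acidifying a fraction does not erase its buffer's influence on color development. With this reagent, sensitivity may differ around 1.5-fold across the Tris feeds, and stronger acid does not cure the problem. A common curve would credit that difference to the column, and randomizing the order offers no protection.

We will prepare a blank and linoleic hydroperoxide standards in each carrier, drawn from the same batch at the same concentration. Standards and fractions will receive five volumes of fresh reagent and be read at 570 nm after 15 minutes at room temperature, in cuvettes of equal path length.

Each carrier's curve will be fitted independently. Linearity may end near 20 µM, so stronger fractions will be diluted in their own carrier. Outlet concentration will be (fraction absorbance − control absorbance) / carrier-specific slope, multiplied by any dilution factor. Output will be concentration multiplied by flow rate.

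Because the expected bias rests on sparse evidence with cumene hydroperoxide, we will verify recovery of a known product concentration in every carrier before comparing feeds.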